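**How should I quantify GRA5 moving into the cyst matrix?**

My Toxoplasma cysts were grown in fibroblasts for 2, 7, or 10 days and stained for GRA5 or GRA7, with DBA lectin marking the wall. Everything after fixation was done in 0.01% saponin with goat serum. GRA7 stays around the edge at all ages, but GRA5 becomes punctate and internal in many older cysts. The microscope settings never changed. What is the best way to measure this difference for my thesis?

**Best answer**

The usual approach is to stain every age in the same saponin buffer and compare profiles, but that assumes all ages tolerate detergent equally. Mature cysts lose GRA5 much more easily, and by day 10 around half may lack a rim through staining alone. GRA7 offers no reassurance, because it can withstand treatment that removes GRA5.

Repeat the experiment with three coverslips per age for each protein. Fix for 10 minutes with 4% paraformaldehyde, quench in 0.1 M glycine, and split them as follows.

- **Coverslip A preserves the rim.** Apply 0.01% saponin once for 10 minutes and rinse it away. Leave detergent out of all subsequent blocking, antibody, lectin, and wash solutions. This change matters most.
- **Coverslip B shows young walls.** Include 0.01% saponin in a 30-minute room-temperature block and all staining steps. DBA will label walls at days 2 and 3, which stay dark on A.
- **Coverslip C controls for extraction.** Follow B using 0.2% Triton X-100 instead. It also reveals day-1 walls if you add that age, but it dims peripheral GRA5 even early on.

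At the microscope, choose cysts in transmitted light and check a bradyzoite marker, or you will overlook young cysts on A. Report rim-positive cysts divided by cysts imaged, separately for each age and treatment.

For cysts with visible DBA, draw a mask at the widest section and measure inward in concentric one-pixel layers. Subtract background and normalize each channel to its own maximum. A peak on or just outside the DBA peak supports wall or membrane localization, though a confocal cannot reliably tell you which.

Rims that persist on A but vanish on B point to extraction. Interior puncta remain ambiguous, since detergent could either displace protein or expose a pool that A leaves inaccessible. Support for this comes from just one strain in culture, so pilot both proteins at days 2 and 10 first.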